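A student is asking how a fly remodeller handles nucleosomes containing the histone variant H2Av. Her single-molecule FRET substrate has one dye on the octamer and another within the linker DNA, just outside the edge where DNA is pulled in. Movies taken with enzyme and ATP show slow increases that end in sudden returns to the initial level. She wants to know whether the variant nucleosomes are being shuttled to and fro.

**What besides shuttling could explain the returns?** The incoming dye may hinder sliding, so that attempts fail and DNA slips back. Findings are sparse and vary between laboratories, so she should check her substrate.

**How should she check?** She should remodel labelled and unlabelled nucleosomes identically and compare product over total nucleosome intensity on a native gel. Less product with the label indicates interference.

**Does a slow increase prove motor action?** No. Binding alone can yield about half the increase and reset equally often. She needs ATP-free recordings with enzyme for comparison.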